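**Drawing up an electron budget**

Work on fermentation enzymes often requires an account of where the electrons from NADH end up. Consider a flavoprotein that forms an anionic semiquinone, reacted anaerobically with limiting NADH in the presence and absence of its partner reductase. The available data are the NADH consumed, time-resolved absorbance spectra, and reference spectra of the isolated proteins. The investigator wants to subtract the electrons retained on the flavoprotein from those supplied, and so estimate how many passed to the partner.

Each NADH supplies two electrons, each hydroquinone holds two, and each semiquinone holds one. Any radical that goes uncounted is therefore wrongly booked as an electron transferred.

Spectral fitting separates semiquinone from NADH and hydroquinone only if the references remain valid. Association with a partner can depress the radical's absorbance while promoting its accumulation. The amount missed is ΔA/(Δε × path length). Taking Δε as 6 mM⁻¹ cm⁻¹ for semiquinone minus oxidized flavin, a depression of 0.03 in a 1 cm cell misassigns 5 μM of electrons.

Begin by measuring the optical effect. Bring the flavoprotein to its maximal 377 nm peak by anaerobic dithionite titration. Combine it with the partner at working concentrations, without more reductant, and compare the result with the summed individual spectra after allowing for dilution. Time the change by stopped flow. A prompt fall without partner reduction suggests binding, once electron paramagnetic resonance (EPR) has excluded radical loss.

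Next obtain the radical counts on which the budget depends. Record frozen semiquinone standards, for example 5–80 μM, under identical, nonsaturating EPR conditions, and construct a line of double integral against concentration. Use an independent spin standard if they contain less than one radical per protein. Quantify matched endpoints with and without the partner, and measure resting protein as background. Anionic semiquinones are about 13–15 G wide, so much narrower signals should be left out.

Cross-check against the hydroquinone–NAD⁺ charge-transfer band near 650 nm. When all the protein starts in this complex and each decay creates two radicals, their concentration is 2 × fractional decay × protein concentration. Onward transfer to an acceptor changes that balance.

Enter the EPR values in the budget, remembering that endpoints say nothing about rates. Because the evidence for masking rests on a single protein pair, establish its size and direction locally. Conventional fitting remains suitable where mixing leaves the spectra of the relevant redox states additive.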